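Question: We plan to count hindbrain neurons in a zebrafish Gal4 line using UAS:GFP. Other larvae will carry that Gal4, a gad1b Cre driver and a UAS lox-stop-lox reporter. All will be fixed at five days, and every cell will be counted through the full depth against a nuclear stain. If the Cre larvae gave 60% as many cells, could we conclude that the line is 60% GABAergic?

Best answer: People will ask whether the larvae differ in age, but fixing them all at five days takes care of that. My concern is that the supposed subset and its total are made visible by different transgenes in different animals. Whenever that is so, the smaller group may contain members that the larger never included, and their sizes won't reveal it.

If your lox reporter shows neurons that UAS:GFP doesn't, they will inflate the 60% and shrink the apparent remainder.

In flies, comparable recombinase intersections can apparently label many cells outside the counted parent pattern, for unknown reasons. For fish this is only a suspicion, but neither "60% GABAergic" nor "40% other" follows until nesting is verified. Detect GABA or gad transcripts in the UAS:GFP larvae themselves, and divide double-positive cells by all GFP cells in each fish. To test nesting directly, put distinguishable parent and intersection reporters in one larva and look for cells with only the latter. Meanwhile, report two counts, each with its genotype, spread and sample size.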